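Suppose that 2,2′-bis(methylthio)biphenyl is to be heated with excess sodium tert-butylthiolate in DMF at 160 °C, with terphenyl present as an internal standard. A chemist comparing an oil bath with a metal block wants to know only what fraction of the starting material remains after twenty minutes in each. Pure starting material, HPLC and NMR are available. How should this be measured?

Evaporation might seem to threaten the comparison, but the involatile internal standard corrects for volume changes. A subtler issue is that reactive conditions can generate unplanned molecules, which are then misnamed. Acetone precipitation from basic buffer, for example, can give histone proteins extra mass peaks that mimic natural variants. Here, hot thiolate may remove a sulfur and yield dibenzothiophene, so naming the product would call for a sulfur count and attention to deshielded bay protons.

This chemist, however, is naming no product. A consumed molecule counts as consumed whatever it becomes, and an ordinary disappearance assay suffices. Calibrate the resolved HPLC peak of the starting material against terphenyl, quench aliquots taken before heating and at twenty minutes, and divide the final peak-area ratio by the initial one for each heater.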